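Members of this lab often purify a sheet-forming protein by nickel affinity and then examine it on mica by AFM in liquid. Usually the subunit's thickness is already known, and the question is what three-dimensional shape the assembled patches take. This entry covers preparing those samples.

Leave the histidine tag and linker on, because they probably act as a flexible tether that lets sheets bend.

1. Use pH 6.5 buffer without divalent cations, so that partly charged histidines grip the negative mica.
2. Apply 50–100 ng, aiming to leave bare mica as a height reference.
3. If binding fails, try pH 6.0 before magnesium. Untagged protein driven down with magnesium and heavy loading can lie flat, hiding curvature.
4. Confirm any bending with another linker, because the evidence covers only one protein family.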